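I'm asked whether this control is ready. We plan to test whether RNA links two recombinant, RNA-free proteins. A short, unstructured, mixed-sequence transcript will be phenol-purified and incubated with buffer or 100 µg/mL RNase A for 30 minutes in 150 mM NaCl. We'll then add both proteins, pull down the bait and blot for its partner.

I'm relying on an enzyme to remove a possible link, and such tests mislead when surrounding material keeps the enzyme away. In lysates, some mRNA-protein particles resist this very dose at this salt, probably through tight packing, so bridged partners appear RNA-independent. There I would add digestions at 450 and 600 mM, with matched untreated tubes.

But that protection requires protein on the RNA during digestion. Our transcript meets the enzyme naked, and will be cut up before either protein arrives. There is no particle for salt to loosen. I'll run it as written at 150 mM, comparing partner per bait between intact and digested RNA.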